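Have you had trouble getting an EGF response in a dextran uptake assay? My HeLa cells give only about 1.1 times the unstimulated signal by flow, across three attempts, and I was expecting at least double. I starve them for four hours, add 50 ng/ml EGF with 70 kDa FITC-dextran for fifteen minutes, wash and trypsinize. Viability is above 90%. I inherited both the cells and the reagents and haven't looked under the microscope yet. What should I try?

My first suspect would be the inherited EGF, since your dose and timing are reasonable. HeLa stocks also vary considerably, though, and some never reach twofold.

Look at the cells before running more flow. Give starved cells old EGF, fresh EGF or nothing for five minutes, then stain with phalloidin for ruffles and check phospho-ERK if you can. If only fresh EGF works, replace the stock and freeze single-use aliquots with 0.1% BSA. If neither does, test for mycoplasma and get new cells. If ERK responds but ruffling is weak, try overnight starvation at 50 to 70% confluence.

If they ruffle well, the readout is probably hiding the response. Autofluorescence and surface dextran compress the ratio, so include no-dextran and on-ice controls, and subtract the on-ice median before calculating fold change. FITC also dims in acidic vesicles, so tetramethylrhodamine dextran is a better choice. Use 0.5 to 1 mg/ml for 30 minutes, wash three or four times with ice-cold PBS, trypsinize briefly and keep the cells cold. Old dextran can contain free dye, which a spin filter will remove.

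Include a 30-minute pretreatment with 50 µM EIPA to see how much signal is macropinocytic, and 100 nM PMA as a stimulus that bypasses the receptor. If the response stays small, count large dextran vesicles by microscopy or switch to A431 cells, which respond strongly.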